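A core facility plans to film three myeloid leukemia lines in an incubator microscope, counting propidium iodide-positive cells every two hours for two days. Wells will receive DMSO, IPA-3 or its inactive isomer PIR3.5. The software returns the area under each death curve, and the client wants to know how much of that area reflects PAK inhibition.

First compare PIR3.5 with DMSO in each line, at 5, 10 and 20 μM, using the intended seeding density and the full filming period.

To see why, write each area as a rough sum. IPA-3 gives V + P + A, where V is vehicle death, P is PAK-dependent death and A is its side effects. PIR3.5 gives V + B, where B is the isomer's own toxicity. Their difference is P + A − B, which equals P only if A equals B.

Yet B can exceed IPA-3's entire effect in particular lines, notably HL-60, whichever instrument counts the deaths. A large B tells us nothing about A, so report it without subtracting it or declaring IPA-3 nonspecific. A negligible B argues only against shared toxicity. Establishing P requires an unrelated inhibitor or genetic depletion that suppresses PAK comparably and also kills.

Both P and A depend on drug accumulation, which varies with line and crowding. Fix the density, and run unstained sister wells through a cytometer after one hour (405 nm excitation, 450 nm emission). Compare exposure as (treated − untreated mean fluorescence) / diameter³.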